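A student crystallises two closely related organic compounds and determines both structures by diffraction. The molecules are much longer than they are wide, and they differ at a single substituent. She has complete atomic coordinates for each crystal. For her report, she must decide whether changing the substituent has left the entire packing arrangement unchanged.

1. Why would a 3-D match in XPac leave her question open?

The matched arrangement, or construct, might contain only alternate molecules, with the other half packed differently.

2. Why would matching all 15 molecules in Mercury's default overlay also be insufficient?

Fifteen elongated molecules can lie within one double layer, revealing nothing about how double layers stack.

3. When may she declare the crystals isostructural?

She may do so once inspection shows that the 3-D construct contains every molecule, and a cluster of 20 to 30, visibly extending past one double layer, overlays in full.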